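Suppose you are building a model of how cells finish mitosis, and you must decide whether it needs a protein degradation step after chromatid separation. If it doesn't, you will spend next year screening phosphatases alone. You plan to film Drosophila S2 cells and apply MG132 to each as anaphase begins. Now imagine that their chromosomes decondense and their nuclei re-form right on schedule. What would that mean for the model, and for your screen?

Most of us would cross out the degradation step and order the phosphatase library. We would be assuming that the proteasome stopped when the drug went in.

In S2 cells at 25°C, 20 µM MG132 given at onset does not prevent exit. Yet give the same dose in metaphase, and cells that enter anaphase 30–60 minutes later stay there for hours. So your imagined movie is just what you'd expect even though this drug can block exit in these cells. Inhibition probably builds too slowly to catch them. Uptake may be slow, or the dose may be weak and need a long exposure, and you can proceed without knowing which.

Here is what to try first, all of it, before you change any part. Mark plenty of metaphase cells in drug-free medium for multipoint imaging at 25°C. Take one acquisition round, five minutes, and then add MG132 to 20 µM. Give a second dish vehicle. Film for hours, and keep the cells that enter anaphase 30–60 minutes after addition. You will lose others to metaphase arrest, which is why you marked plenty.

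Next, check the timing in your own hands. For every cell, plot its fate against the time from dosing to anaphase onset. An arrested cell keeps its chromatids separated and condensed long after the controls have finished. Watch the whole movie, because these cells often drift back to something resembling metaphase. Normal exits followed by later anaphase arrests confirm the lag and show your window. If you get only metaphase arrests, try individual cells at onset. If nothing arrests, question the stock or the dose.

Why not copy people who work on human cells? Onset dosing does work in U2OS and hTERT-RPE1 at 37°C, but their schedule doesn't transfer to your dish. Leave degradation in the model, and design the screen after you have seen the early-dosed cells.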